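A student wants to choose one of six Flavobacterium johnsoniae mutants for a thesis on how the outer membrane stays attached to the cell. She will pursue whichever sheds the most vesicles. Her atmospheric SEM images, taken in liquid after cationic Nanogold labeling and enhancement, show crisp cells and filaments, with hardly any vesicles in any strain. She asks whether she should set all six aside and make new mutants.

**1. Do the images justify abandoning these mutants?**

No. Gold alone can leave vesicles barely visible, probably by depositing too little metal, so an overproducer could look ordinary.

**2. What should precede her choice?**

She should recount after following the gold with a modified NCMIR membrane counterstain: osmium–ferricyanide, thiocarbohydrazide, more osmium, uranyl acetate, then lead citrate. This requires a fume hood and washes between reagents.

**3. When is a low count believable?**

Purified vesicles must first show up under identical staining. Even then, the fraction missed is unknown, since support for the stain is only qualitative.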